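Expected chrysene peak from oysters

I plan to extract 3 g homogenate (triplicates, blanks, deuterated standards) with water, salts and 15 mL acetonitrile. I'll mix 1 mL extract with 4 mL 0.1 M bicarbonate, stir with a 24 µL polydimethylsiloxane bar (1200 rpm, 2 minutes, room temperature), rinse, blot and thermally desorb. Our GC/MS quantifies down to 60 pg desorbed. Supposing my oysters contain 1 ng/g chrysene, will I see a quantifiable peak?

I'll start with how much chrysene is available. Three grams at 1 ng/g contains 3 ng, and taking 1 mL of the 15 mL extract gives about 200 pg, assuming complete extraction. To reach 60 pg, I need at least 30% of that to reach the bar and desorb.

Could the acetonitrile hold too much in solution? The ratio of 5 mL liquid to 24 µL coating is about 210, so 30% recovery needs a partition coefficient of only about 90. Chrysene has a log octanol-water coefficient near 5.8, and even in 20% acetonitrile I would roughly expect a coating coefficient of a thousand or more. That gives at least 80% at equilibrium, or about 160 pg, so partitioning is adequate.

The two minutes of stirring worry me much more. Chrysene must diffuse through a liquid boundary layer to roughly 1 cm² of coating. Taking a diffusion coefficient of about 5 × 10⁻⁶ cm²/s and a layer 10–30 µm thick under vigorous stirring, I estimate that the bar clears roughly 0.1–0.3 mL per minute. For 5 mL, that means a time constant of about 15–50 minutes. Two minutes would collect only around 4–11%, or 8–22 pg. Uptake would need to be about three times faster than my optimistic estimate to reach the limit. The deuterated standard corrects for low recovery in the calculation, but it cannot enlarge the native peak.

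So I would not expect a quantifiable peak as written, though a small one might be detectable. I would stir for about 90 minutes, which should deliver roughly 120–180 pg, and confirm the timing with oyster homogenate spiked at 1 ng/g.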